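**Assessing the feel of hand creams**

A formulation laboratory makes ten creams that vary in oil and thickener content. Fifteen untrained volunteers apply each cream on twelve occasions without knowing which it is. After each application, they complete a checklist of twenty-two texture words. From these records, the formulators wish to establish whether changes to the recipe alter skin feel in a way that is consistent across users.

Untrained users have personal vocabularies. The step that one records as "watery" to "greasy" may be "light" to "rich" for another. Word-level correlations then understate agreement, and removing word means cannot align changes recorded under different words. The remedy is to measure differences between creams within each user and compare those across users. Steps 3 and 5 do most of the work.

1. Form each user's cream-by-word table of selection proportions, omitting any application that produced no sensation.
2. Run principal component analysis on each table, with columns centered but not standardized. Retain components explaining 95% of the variance. This merges correlated words and has little effect on distances.
3. For every two creams a and b, calculate d = √Σₖ(sₐₖ − sᵦₖ)², where s is the score on component k.
4. Divide each distance matrix by its largest entry, then average matrices if a user has several. Scaling matters only for averaging.
5. Extract the 45 unique distances, excluding the diagonal, whose zeros inflate agreement. Calculate Pearson's r for every pair of users. Report the mean, alongside the word-level correlation as an index of common vocabulary.
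6. Obtain a confidence interval by jackknifing users, since pairs are not independent. Estimate chance by repeatedly shuffling each user's cream labels, moving rows and columns together.
7. Correlate distances from random halves of each user's trials. Reliability is approximately 2r/(1+r), and low values warn that apparent disagreement may be noise.
8. Plot the matrices and recalculate within clusters, since one division between thin and thick creams can dominate. Regress distances on differences in oil and thickener content to see whether a simple intensity gradient explains them.

High agreement indicates a shared pattern of similarity without proving identical sensations. The method has had little validation, so consider checking it against direct ratings of how different the creams feel. Its advantage may shrink with subtle differences or trained assessors. To learn which words customers use, compare the words themselves.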